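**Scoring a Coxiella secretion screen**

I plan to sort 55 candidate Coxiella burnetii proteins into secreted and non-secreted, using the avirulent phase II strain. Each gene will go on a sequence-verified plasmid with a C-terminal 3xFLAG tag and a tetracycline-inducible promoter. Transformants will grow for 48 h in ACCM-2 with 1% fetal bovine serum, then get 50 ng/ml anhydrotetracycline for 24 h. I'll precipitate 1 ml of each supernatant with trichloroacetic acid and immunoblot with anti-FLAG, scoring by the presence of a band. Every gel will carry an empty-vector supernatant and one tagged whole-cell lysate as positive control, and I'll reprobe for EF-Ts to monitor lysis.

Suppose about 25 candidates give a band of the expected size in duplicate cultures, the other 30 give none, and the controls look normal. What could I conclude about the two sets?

A band tells you that tagged protein was made, reached the medium and survived there with its tag attached. A blank lane can mean that any of those steps failed.

The main gap is expression. Sequence verification doesn't guarantee protein, and your single lysate shows that the blot works and that one construct is expressed. Across 55 different proteins, abundance will vary widely, and some will probably be unstable or lose their tags. Since only part of each protein may be exported, even modest expression could leave a secreted one undetectable. This could affect a substantial share of the 30 while every control looked normal.

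Lysis could conversely give false positives, but EF-Ts is abundant and cytoplasmic, so its absence argues well against that, except perhaps for faint bands from very strongly expressed constructs.

You could conclude that the roughly 25 positives are released into the medium under these induced conditions, probably by secretion, though the route is unknown. The other 30 are only "not detected" and can't yet be called non-secreted. Keep each induced pellet and blot it beside its supernatant at known culture equivalents. Strong full-length protein in the pellet with a blank supernatant supports no detectable secretion in ACCM-2, whereas a weak or blank pellet leaves that candidate unscored.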